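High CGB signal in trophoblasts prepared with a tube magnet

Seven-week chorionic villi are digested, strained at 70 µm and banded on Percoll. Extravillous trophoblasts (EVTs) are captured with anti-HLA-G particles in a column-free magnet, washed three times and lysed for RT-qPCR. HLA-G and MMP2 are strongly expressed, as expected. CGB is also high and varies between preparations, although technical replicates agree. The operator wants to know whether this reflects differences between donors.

Likely cause: The retained material may include pieces of syncytiotrophoblast, the CGB-rich covering of the villi. These measure roughly 25–80 µm, contain about 5–15 nuclei and are weakly HLA-G positive. Straining and Percoll do not reliably exclude them, and another round on the magnet may simply retain them again. If each holds ten times an EVT's RNA, two pieces per hundred objects would supply about a sixth of the template.

Remedy: Separate by size before lysing the next preparation.

1. Resuspend the captured material in about 1 mL of cold buffer and place it on ice.
2. Stain an aliquot with Hoechst and view it by bright field and fluorescence. Score several hundred objects as small mononucleated cells or large multinucleated bodies, and measure both.
3. Spread the sample thinly in a dish and withdraw the large bodies with a micropipette under the microscope. Save some as a syncytial reference. If little RNA is needed, collect the small cells instead.
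4. If picking is impractical, test a mesh between the two measured sizes, around 20 µm. A 40 µm mesh passes the smaller pieces, while fine meshes may remove large EVTs.
5. Count again. Zero pieces in 600 objects indicates less than about 0.5% at 95% confidence. Reserve cells for HLA-G and hCGβ staining.
6. Centrifuge at 300 × g for 5 minutes at 4°C, wash with 1 mL of cold PBS, centrifuge again, aspirate and lyse at once.

Verification: HLA-G and MMP2 should remain high, with CGB far below the reference. CSH1 and PSG transcripts cannot establish contamination because EVTs also make them. Use VIM, CD68 and HBB to detect stromal, macrophage and erythroid carryover.

The supporting evidence is limited, so validate the mesh and volumes on your own system. Carryover probably varies with digestion, so count it in every preparation before comparing donors.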